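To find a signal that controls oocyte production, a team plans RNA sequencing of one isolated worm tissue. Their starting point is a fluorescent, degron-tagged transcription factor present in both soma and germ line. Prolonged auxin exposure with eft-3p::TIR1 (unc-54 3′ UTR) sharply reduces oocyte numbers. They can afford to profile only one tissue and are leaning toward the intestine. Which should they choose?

This supposedly somatic driver can also deplete germline protein heavily.

**1. Do the counts justify sequencing a somatic tissue?**
No. Loss within germ cells could explain everything, making a somatic signal unnecessary.

**2. What should be checked first?**
Published experience is mixed, so measure germ cell fluorescence under the same treatment, relative to tagged worms without TIR1, subtracting untagged background from both.

**3. What decides the tissue?**
Compare sun-1p (germline), ges-1p (intestine) and lim-7p (sheath) depletion, measuring germline protein each time. Choose intestine if its depletion reduces oocytes while sparing germline protein. If only sun-1p reproduces the defect, profile germ line.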